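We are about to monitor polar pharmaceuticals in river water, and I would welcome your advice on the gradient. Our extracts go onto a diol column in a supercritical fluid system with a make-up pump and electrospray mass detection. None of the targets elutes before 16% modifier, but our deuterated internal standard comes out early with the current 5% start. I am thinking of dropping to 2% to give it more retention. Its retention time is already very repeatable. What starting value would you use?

Go up to about 12%, slightly below your earliest target. Dropping to 2% would put the standard in even more CO2-rich eluent, where electrospray can pulse with the make-up pump running. Repeatable timing will not reveal the resulting swings in area, yet they enter every concentration you report. The gain is not well established, so inject a spiked river extract six times each from 12% and 5%, and compare the scatter in raw areas and ratios. If 12% pushes the standard into the solvent front, pick one that elutes among your pharmaceuticals.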